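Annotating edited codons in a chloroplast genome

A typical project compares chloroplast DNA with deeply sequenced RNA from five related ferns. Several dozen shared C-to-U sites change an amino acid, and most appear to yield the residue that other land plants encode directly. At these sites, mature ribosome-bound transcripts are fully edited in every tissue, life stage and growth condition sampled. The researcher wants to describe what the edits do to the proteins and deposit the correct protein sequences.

Compare each edited residue with the ancestral one, and annotate the matches as restoring the conserved protein. The conventional reading, that editing corrects the transcript, suits these data.

That reading becomes unsafe when edited and unedited messages are both translated, as at many A-to-I sites in squid and octopus. The mixture might then be useful, and an ancestral match shows only that the edited variant was once tolerated. Such cases call for bounding how many sites would prefer a genomic replacement if editability had no value, and testing whether those replacements occurred. Cephalopod results differ between laboratories, so anyone attempting that test should check other species sets and ancestral editing criteria.

In these ferns, the translated messages are all edited. Each site yields one residue throughout the sampled life cycle, leaving no protein mixture or switch whose value could be overlooked. The ordinary procedure is enough.

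1. Confirm that DNA reads show C at each position, and exclude reads from chloroplast sequences copied into the nuclear or mitochondrial genome.
2. Translate each coding sequence in both its genomic and its edited form, treating multiple edits within one codon together.
3. Align both translations with orthologs from other land plants and algae. Use edited sequences for any relatives that also edit the gene.
4. Reconstruct the ancestral residue on an accepted tree, and flag positions with weak support.
5. Mark a site as restorative when editing produces that residue and the genomic codon does not. List other changes separately.
6. Deposit the edited translation, along with the editing positions, read depths and conditions sampled.

The report can state that editing at the restorative sites compensates for the genomic difference at the protein level. How the editing machinery first arose is a separate question that this annotation need not settle.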